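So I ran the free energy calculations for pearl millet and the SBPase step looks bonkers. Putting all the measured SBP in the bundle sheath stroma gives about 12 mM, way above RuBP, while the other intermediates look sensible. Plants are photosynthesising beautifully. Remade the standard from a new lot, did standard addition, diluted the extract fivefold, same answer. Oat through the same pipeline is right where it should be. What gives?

My best bet is that much of millet's measured SBP isn't in the Calvin cycle. Maize and cassava can carry such a signal, either an inactive pool or a lookalike compound, though this needs confirming in millet. Your checks rule out a bad standard and ion suppression, but either source would survive all three, and oat may simply lack it. A wrong stromal volume would inflate RuBP too, so it can't explain the ratio.

Label leaves with ambient 13CO2 at growth light and temperature, freeze clamping at intervals up to an hour. Active SBP should label roughly in step with S7P, so a large unlabelled remainder points to material outside the cycle. Multiply each pool by its active fraction, roughly one minus the fully unlabelled fraction at the plateau, and report ΔG both ways. This assumes the active pool turns over completely and the rest stays unlabelled.

Assuming this is LC-MS/MS, I'd consider these sources:

1. Another compound shares the transition. The usual 369 to 97 transition is not very selective, since both phosphates and sulfates give a 97 fragment. Compare peak shape, retention time and the 79:97 ratio in millet, oat and standard. Then check accurate mass (SBP is about m/z 368.999 in negative mode) and look for a heavier coeluting ion fragmenting in the source. A shallower gradient or different column chemistry is the usual fix.

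2. The SBP is real, but outside the bundle sheath stroma. C4 mesophyll is rich in DHAP, which aldolase can combine with erythrose 4-phosphate, and has little SBPase to remove the product. You would need rapid cell fractionation with marker enzymes to apportion it.

3. SBP forms during extraction. Aldolase surviving the quench could run the same reaction. Compare your method with a cold trichloroacetic acid extraction of the same powder, and switch if the excess disappears.

While arranging labelling, check the chromatograms you already have, then treat millet extract with alkaline phosphatase, alongside a spiked aliquot to show that digestion works. Any peak that survives isn't SBP, although one that disappears could still be another phosphate ester.

Meanwhile, leave the millet SBPase value out or report it as a limit. A tenfold overestimate shifts ΔG by only 5.7 kJ per mol, so the step will probably remain clearly displaced from equilibrium.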